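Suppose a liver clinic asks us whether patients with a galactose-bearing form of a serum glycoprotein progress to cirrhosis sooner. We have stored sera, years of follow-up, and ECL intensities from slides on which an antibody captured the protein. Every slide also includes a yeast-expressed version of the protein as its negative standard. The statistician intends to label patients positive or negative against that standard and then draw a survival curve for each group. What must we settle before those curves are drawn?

We must settle whether the labels mean anything. You might reason that the yeast protein has no galactose and must therefore be dark. Yet ECL, like GSL-1 and EEL, can bind yeast glycoprotein that shows only high-mannose N-glycans, and the ECL signal can surpass that of a truly galactosylated form. Draw your line there, and real positives land in the negative group. The curves may then blur a real association, and no survival model will repair that.

So we go back to the bench. We digest the serum protein with β1-4-galactosidase, include a mock digest, and confirm removal by an independent method. We check equal capture with an antibody and work where signal still climbs with input. Once the digested wells read near buffer, their mean plus three standard deviations becomes our threshold. A patient counts as positive only if the signal clears it and falls after digestion. Then we draw the curves.

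Not every laboratory sees this binding, and mannose is only its suspected cause. Test your own standard beside the digested wells to find out.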